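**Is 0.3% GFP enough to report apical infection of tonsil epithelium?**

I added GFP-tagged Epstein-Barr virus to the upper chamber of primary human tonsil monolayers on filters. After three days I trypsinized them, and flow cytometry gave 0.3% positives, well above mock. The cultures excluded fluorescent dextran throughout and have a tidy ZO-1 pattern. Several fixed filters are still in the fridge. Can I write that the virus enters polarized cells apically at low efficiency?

**Best answer**

Not yet. A tight monolayer can have unpolarized cells perched on it, and your barrier tests would still pass. Those cells meet the inoculum first and may display receptors that are otherwise basolateral. Trypsin mixes them with everything else.

Stain your fixed filters for nuclei, ZO-1 and E-cadherin, and mount with spacers. In preselected fields, collect confocal stacks from the filter to above the highest cell, at steps of 1 µm or less. Avoid projections or scoring just the uppermost cells. Map the sheet with GFP hidden, then examine every positive in XZ and YZ. Integrated cells have nuclei among their neighbors' and share their junctional belt. Overlying cells sit above it. Report 100 × integrated positives / all integrated cells, listing overlying and doubtful cells separately.

An overlying positive could also have been infected in the sheet and then expelled. Compare overlying cell numbers with mock filters, fix earlier, and search apical washes for green cells. The evidence for this artifact in tonsil cultures is only qualitative and leaves extrusion untested, so you need those controls.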